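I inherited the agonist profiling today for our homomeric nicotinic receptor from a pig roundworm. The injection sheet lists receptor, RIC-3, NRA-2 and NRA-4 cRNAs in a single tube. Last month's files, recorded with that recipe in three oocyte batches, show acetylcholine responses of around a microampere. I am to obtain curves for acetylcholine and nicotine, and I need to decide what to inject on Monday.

Helper effects on oocyte currents are not additive, and proteins that each rescue a receptor can silence it when combined. If this tube gave little or nothing, I could not dismiss its ingredients, and I would try each separately with RIC-3.

But this exact recipe already gives large currents across batches, so there is no failed mixture to explain. My job needs a reliable signal, and I have one. I will inject according to the sheet, keep the recipe constant for both agonists, and run the curves.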